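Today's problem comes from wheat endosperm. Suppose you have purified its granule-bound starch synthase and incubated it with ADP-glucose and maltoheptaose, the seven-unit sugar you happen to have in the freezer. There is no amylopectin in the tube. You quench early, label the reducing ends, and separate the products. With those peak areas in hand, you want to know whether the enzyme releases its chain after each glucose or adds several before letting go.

Before you answer, set up more tubes. This enzyme family can change behavior abruptly with degree of polymerization, or DP. The barley enzyme looks distributive on short chains, releasing them after each addition, but around DP8 it becomes roughly three times faster and appears processive. Your DP7 may therefore behave unlike its own products, and their faster reuse can pass for holding on.

So measure initial rates on each available length at the same subsaturating molarity, and find any jump. Then follow an acceptor at or above it, probably DP8 to DP10, alongside maltotriose. Sample from a few percent conversion until just before the donor runs out.

Put your rates, k, into the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of length n. Compare both reactions with it at equal glucose incorporation. An unexpectedly early tail suggests processivity, especially if the long acceptor's fraction of multiply extended products extrapolates above zero at zero conversion.

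Remember that the DP8 boundary rests on indirect evidence from one enzyme. You must locate wheat's yourself.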